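Subtracting a control gives you everything that a treatment changed, including processes you never meant to touch.

Users studying DNA nanoparticle uptake see this with endocytosis inhibitors. For reasons still unknown, pretreatment can leave fewer particles attached to the cell, so a dimmer interior overstates how far entry itself was blocked.

In bacterial cultures the error can run backwards. Aminooxyacetate, added to stop hydrogen sulfide production, can raise output, probably by disabling sulfide-consuming enzymes as well. The chemistry differs, but both readouts combine an intended effect with an unintended one.

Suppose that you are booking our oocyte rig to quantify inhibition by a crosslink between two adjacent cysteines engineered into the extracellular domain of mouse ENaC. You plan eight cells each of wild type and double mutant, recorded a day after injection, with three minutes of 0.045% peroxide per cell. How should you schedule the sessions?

That timetable treats the whole gap between two groups as one reaction. Yet just as lost attachment passes for blocked entry, oxidation of a lone engineered cysteine can pass for linking. Peroxide can inhibit ENaC strongly this way, with no recovery in DTT, and your two groups would then overstate the crosslink's effect.

Book time for four constructs, including both single mutants, and two reagents on separate cells. Begin with 1 µM copper sulfate for about 40 seconds, a wash and one minute of 10 mM DTT. Copper can link a pair and leave the controls uninhibited, although the evidence comes from one site. Follow with the peroxide session, allowing two minutes for DTT. Spend your remaining slots replicating whichever treatment moves the three controls least.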